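When is a negative control not negative? Immunologists test self-reactive T cell receptors by comparing dendritic cells fed a self protein with unfed ones. Sometimes the unfed cells stimulate strongly too, probably by presenting pieces of their own copy, and a perfectly good receptor fails the test.

Microbiologists compare bacterial growth with and without an iron carrier. But casamino acids, a common medium supplement, can bring along an unidentified carrier of their own. The control flourishes, and the test compound seems useless. In each field, the experimenter appears to be the second supplier of the same thing.

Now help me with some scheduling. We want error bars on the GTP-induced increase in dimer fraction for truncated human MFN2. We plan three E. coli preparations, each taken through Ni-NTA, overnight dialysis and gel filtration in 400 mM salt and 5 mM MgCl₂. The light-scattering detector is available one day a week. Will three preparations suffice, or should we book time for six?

Before counting replicates, notice that our material comes from a place full of the substance we mean to add. Any that comes along raises every baseline, and averaging cannot remove a bias that all replicates share.

Our protein without GTP is the unfed dendritic cell, and bacterial cytoplasm is the supplemented medium. Six preparations would just give us a more precise underestimate. Nor can we swap media as the microbiologist does, since living bacteria always make GTP.

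In these buffers, MFN2 keeps its host's nucleotide and arrives mostly as dimer. So change the purification first. Leave out magnesium, with 1 M NaCl through lysis and Ni-NTA and 800 mM in dialysis. Move into 150 mM KCl and 5 mM MgCl₂ only at gel filtration. Schedule HPLC for leftover nucleotide and a check for 50 kDa monomer on every batch, and let the scatter among three stripped batches decide whether you need more.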